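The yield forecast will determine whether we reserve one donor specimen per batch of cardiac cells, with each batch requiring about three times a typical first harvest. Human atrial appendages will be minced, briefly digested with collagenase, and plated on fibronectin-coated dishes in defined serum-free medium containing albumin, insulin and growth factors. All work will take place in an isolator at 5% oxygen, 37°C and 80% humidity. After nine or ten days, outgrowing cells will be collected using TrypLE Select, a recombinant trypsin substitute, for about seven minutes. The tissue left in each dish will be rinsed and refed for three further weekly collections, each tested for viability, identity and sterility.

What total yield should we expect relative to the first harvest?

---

Four equal collections would give four times the first harvest, and reaching three requires the later ones to average two thirds of it. They get seven days instead of nine or ten, but the first period includes a few days of lag, so the shorter interval alone should cost little.

Enzyme carryover deserves a look because we have no serum to quench it. If each liquid exchange leaves 5% behind, rinsing and refeeding reduce TrypLE about four-hundredfold, and dilution is sufficient to stop it. Evaporation at 80% humidity is about four times that at 95%, but a loss of 1 to 2% daily would concentrate the medium only modestly between ordinary feeds. Neither seems likely to decide the yield.

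Attachment is harder to dismiss. Outgrowth requires fragments to stay anchored, and seven minutes of protease, enough to release cells, will also loosen tissue and cleave fibronectin. Serum would normally resupply adhesive proteins, with a 10% supplement providing tens of micrograms per millilitre, comparable to a coating solution. Our medium, as described, supplies none. Its albumin will tend to occupy exposed plastic without supporting adhesion, leaving the fragments dependent on surviving coating and their own matrix. Rinsing cannot repair that, and the damage can accumulate over three rounds.

We cannot calculate the exact loss, but we can see how little is tolerable. If each harvest is 80% of the previous one, the total is 1 + 0.8 + 0.64 + 0.51, just under three. At 50% it is about 1.9, and at 30% about 1.4. Even a mild decline therefore uses up our margin, before allowing for donor variation or failed tests.

Our planning forecast should be about twice the first harvest, with a real risk that later collections contribute very little. The figure is uncertain, but one specimen is unlikely to fill a batch reliably. We should reserve two per batch until complete four-harvest runs from several donors show that one is enough.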